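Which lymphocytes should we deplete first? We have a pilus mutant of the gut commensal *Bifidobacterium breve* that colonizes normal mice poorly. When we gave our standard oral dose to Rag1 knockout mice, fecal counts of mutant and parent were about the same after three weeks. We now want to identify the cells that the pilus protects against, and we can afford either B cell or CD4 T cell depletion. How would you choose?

The usual approach is to treat the matching counts as a rescue and start removing cell types. However, a permissive host can let a poor colonizer catch up at the standard dose, probably because both strains approach a ceiling. Your mutant might simply attach badly, in which case neither depletion would explain its defect. Titrate the dose first.

1. Pilot both strains in Rag1 knockouts at your standard dose and at least one tenfold lower dose. This matters most, because a single dilution step can reverse the conclusion.

2. Pick a dose at which the strains separate while the parent colonizes reliably, well above the detection limit. If they never separate, state the range covered.

3. Confirm in about ten fresh mice per group, adding a complemented mutant to tie the defect to the gene. Report all doses, including those with matching counts.

4. To measure what immunity contributes, give normal and knockout mice the same doses. Calculate gap = mean log10 parent count − mean log10 mutant count, and test the strain-by-host interaction at each dose. An undetectable mutant makes the gap a lower bound.

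5. Sample the gut in normal mice within the first few days, before adaptive responses develop. Check antibodies later. Their absence suggests failed establishment, provided the parent induces them.

If a gap appears in the knockouts, the pilus does something independent of B and T cells, although it could have an immune role too. Depletion becomes worth funding if the gap is reliably larger in normal mice, especially if the strains stay equivalent in knockouts near the parent's minimum colonizing dose and the defect in normal mice emerges alongside adaptive responses.

Evidence for this masking is limited, and the ceiling explanation is untested, so let your own pilot set the doses.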